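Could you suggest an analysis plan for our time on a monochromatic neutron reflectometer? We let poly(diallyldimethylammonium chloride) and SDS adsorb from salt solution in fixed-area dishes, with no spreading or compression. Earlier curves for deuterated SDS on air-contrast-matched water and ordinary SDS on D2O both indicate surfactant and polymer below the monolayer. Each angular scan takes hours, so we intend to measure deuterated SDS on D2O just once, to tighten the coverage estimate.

Treat the new scan as a sample whose coverage is still unknown. Adsorbed layers, like spread films, can carry different amounts of submerged material in different isotopic compositions, and your first two curves cannot vouch for the third. In spread films, coverage of roughly two fifths can give way to nothing detectable. Neither the size nor the direction of a change is established for your conditions.

1. Before choosing angles, simulate all three contrasts from zero coverage to above your estimate. At zero, omit both the submerged surfactant and its attached polymer, leaving the monolayer's bound polymer. Spend your counting time where the simulations diverge.

2. Work out which layers are visible. Multiply each component's volume fraction by its scattering length density, corrected for proton exchange where relevant, and add the products. Deuterated surfactant almost disappears in D2O, so the new scan will sense the submerged structures mostly through their polymer.

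3. Use one set of chain, headgroup and bound-polymer parameters, holding chains and headgroups equimolar.

4. Make the decisive comparison. Fit once with everything tied, then again with the submerged surfactant and polymer fractions free in each contrast, down to zero, and their thicknesses still tied. Prefer the second fit only if it is clearly better. Do this before altering the bound polymer, or one curve may distort the monolayer for all three.

5. Total the surfactant over the layers as Γ = Σφd/(N_A V), where φ is its volume fraction, d is thickness, N_A is Avogadro's number and V is molecular volume. Compare this with air-contrast-matched data at Q = 0.01–0.03 Å⁻¹. Exceeding about 4.2 μmol/m² supports extended structures for that composition alone.

6. Describe any zero as no extended structures resolved. Use ellipsometry on fresh dishes of every composition, and a repeat scan if possible, to help distinguish an isotope effect from sample variation or misassigned polymer.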